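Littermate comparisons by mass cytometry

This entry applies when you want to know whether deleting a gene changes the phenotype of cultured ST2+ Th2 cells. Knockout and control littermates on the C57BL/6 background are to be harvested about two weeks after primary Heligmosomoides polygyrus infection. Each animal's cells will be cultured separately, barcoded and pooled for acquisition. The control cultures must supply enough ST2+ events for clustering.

1. Use uncoated plates, and withhold anti-CD3/CD28, IL-4 and anti-IFN-γ. This matters most. That cocktail makes ST2+ cells both rarer and fewer despite added IL-33, with anti-CD3/CD28 doing most of the harm. Its vigorous GATA3+ growth disguises the loss, and changing the instrument cannot recover the missing events.

2. Isolate total CD4+ cells from each animal's spleen and mesenteric nodes. Do not select naive cells, since they scarcely respond to IL-33.

3. Adjust every sample to 0.5 million cells/mL in complete RPMI 1640 with 10% FBS, so that the genotypes start alike.

4. Supply human IL-2 at 100 U/mL and IL-33 at 25 ng/mL for five days. After priming in the mouse, no further stimulus is required.

5. If you need extra events, give all samples IL-25 and TSLP, each at 25 ng/mL. One without the other brings no gain. Record the addition, because less is known about the resulting cells.

6. Include viability, GATA3, ST2 and FOXP3 channels, since the cultures will be mixed. Gate live GATA3+ST2+FOXP3− events and compare genotypes within that gate.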